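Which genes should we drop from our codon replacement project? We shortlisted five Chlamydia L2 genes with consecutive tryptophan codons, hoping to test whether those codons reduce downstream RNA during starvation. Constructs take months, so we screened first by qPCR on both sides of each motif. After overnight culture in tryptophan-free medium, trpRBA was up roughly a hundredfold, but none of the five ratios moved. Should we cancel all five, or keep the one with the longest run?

Your only treatment was tryptophan-free medium, and your only evidence that it worked is trpRBA. That operon can be strongly induced under conditions that fail to polarize even ytgCR, so this screen cannot yet eliminate anything.

Rescreen before ordering constructs. Add 120 µM indolmycin to block tRNA charging, keeping the medium tryptophan-free because tryptophan competes with the drug. Try 8 to 28 hours after infection, with replete and tryptophan-free vehicle cultures alongside, and confirm using interferon-gamma titrated for your cells. With primers at 95–105% efficiency, compute 2^(Ct5′ − Ct3′).

Accept negatives only from samples where a polarity control responds. Look for ytgD:ytgA to decline from its replete baseline, and include ytgCR as a within-gene check. The evidence that treatments differ is limited to that gene, so it is worth seeing for yourself. Run groEL_1 and ompA for specificity, and choose the shortest exposure that moves the positive control.

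Then prioritize candidates whose ratios fall reproducibly. Run length alone is unreliable, since three consecutive codons can have no effect. Your replacements will test whether the codons are responsible.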